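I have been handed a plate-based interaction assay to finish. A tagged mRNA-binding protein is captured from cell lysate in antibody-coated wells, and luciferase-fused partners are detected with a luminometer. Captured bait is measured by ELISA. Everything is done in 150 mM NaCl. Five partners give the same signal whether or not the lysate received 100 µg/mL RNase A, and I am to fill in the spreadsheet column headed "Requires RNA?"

I cannot enter "no" yet, because compact particles may hide bridging RNA from RNase at this salt concentration. Before capture, I will digest at 150, 450 and 600 mM NaCl, each with an enzyme-free control, then divide treated luminescence per bait by its matched control value. A drop appearing only at high salt indicates protected RNA, while no drop suggests protein-mediated binding. Wherever salt alone removes the signal, I cannot classify that partner and will try intermediate salt. Nobody knows how common this protection is, so I will test all five.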